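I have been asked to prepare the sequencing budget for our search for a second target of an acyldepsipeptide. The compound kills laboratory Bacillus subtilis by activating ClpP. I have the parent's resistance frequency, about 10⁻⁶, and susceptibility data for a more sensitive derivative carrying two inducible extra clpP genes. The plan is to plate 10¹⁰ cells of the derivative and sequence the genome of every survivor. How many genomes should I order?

Cubing 10⁻⁶ predicts no clpP survivors, but that assumes all three copies must fail. ClpP is dispensable and works as two stacked rings. An ordinary missense subunit that cannot join the rings can still trap normal subunits in dead complexes. One mutation may suffice, so the frequency may not fall at all. I should allow for 10¹⁰ × 10⁻⁶, or 10,000 colonies, nearly all probably altered in clpP.

The greater sensitivity only tells me that the added genes work. The drug can induce the native promoter until its output swamps both. My budget therefore needs to cover five jobs.

1. I will compare ClpP levels in both strains, with and without inducer, each with and without drug, to estimate each locus's share during exposure.

2. I will pilot independent cultures beside the parent at 10⁷ to 10⁸ cells per plate, expecting 10 to 100 colonies on each.

3. I will measure minimal inhibitory concentrations over a wide range, using inocula far below 10⁶ cells. High resistance provisionally points to the most expressed copy, and intermediate resistance to a weaker one.

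4. I will sequence each copy and its promoter separately in isolates from each class. Only those with everything intact qualify for genome sequencing.

5. I will check dominance by adding purified mutant protein to fixed wild type, from equal amounts to a fourfold excess, with an unrelated protein as a control. Different tags and native-gel immunoblots will show whether they form mixed complexes.

If the pilot frequency matches the parent's, we should rethink the strain before scaling up. Matching expression might help, but it is untested, and even weak copies can yield resistance. The evidence behind all this is narrow, so our pilot decides. I will budget for targeted sequencing now and for few or no genomes.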